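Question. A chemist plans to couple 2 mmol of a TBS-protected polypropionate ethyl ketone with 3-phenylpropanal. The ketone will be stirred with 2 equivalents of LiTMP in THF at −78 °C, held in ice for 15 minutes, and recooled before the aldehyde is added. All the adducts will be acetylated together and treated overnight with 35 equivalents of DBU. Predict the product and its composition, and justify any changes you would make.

Model answer. The route carries several stereoisomers into one final reaction without controlling their proportions. That is harmless if they all give the same product, or if the products equilibrate fully. Otherwise, the final composition is a weighted average of what each isomer gives, and earlier conditions supply the weights.

Here the isomers are the aldol acetates, and the product is an α-methyl enone. An E1cB argument tempts us to predict only the more stable E alkene. However, the ice bath probably alters enolate geometry or aggregation, and thus the blend of acetates, which need not eliminate alike. Predicting pure E would overstate the usable yield and overlook a separation.

With complex ethyl ketones, enolization above −30 °C gives about 3:1 E/Z, so that is the sensible estimate here. It is an empirical figure with a narrow basis, and cannot be derived from the proposed mechanism. Recooling and a large excess of DBU do not assure convergence.

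The ice bath should therefore go. After 30 minutes with base at −78 °C, the solution should spend 20 minutes at −50 °C, measured internally, and return to −78 °C for the aldehyde. Excellent E selectivity is then expected. The chemist should verify it after elimination by integrating the crude β-vinyl signals, with E near δ 6.6 and normally downfield of Z.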